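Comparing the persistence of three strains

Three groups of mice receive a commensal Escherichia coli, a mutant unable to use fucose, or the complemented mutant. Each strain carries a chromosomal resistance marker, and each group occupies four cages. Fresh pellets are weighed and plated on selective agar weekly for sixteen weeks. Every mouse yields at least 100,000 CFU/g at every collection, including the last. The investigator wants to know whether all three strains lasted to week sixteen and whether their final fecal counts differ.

First check whether any conclusion rests on a negative culture. Feces measure shedding, and a strain can remain in the gut for weeks after it becomes undetectable in pellets. When animals turn negative, a claim about final colonization requires plating separate gut segments at necropsy.

Here, every mouse was still shedding abundantly at the endpoint, long after the inoculum would have passed through. There is no apparent loss to investigate, and the ordinary fecal analysis answers both questions.

1. Confirm the identity of representative colonies from the final plates, for example by strain-specific PCR.
2. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × pellet mass). For a 0.05 g pellet in 1 mL of suspension, 50 colonies from 0.1 mL of a hundredfold dilution would correspond to 1,000,000 CFU/g.
3. Report the fraction of positive animals at week sixteen, which here is all animals in each group.
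4. Plot each mouse's counts against time on a logarithmic axis, marking its strain and cage.
5. Compare final counts with a Kruskal–Wallis test, followed by Dunn's tests adjusted for multiple comparisons. Because cage mates exchange bacteria, use one summary value per cage.
6. Report the size of the differences. If the mutant's counts are lower, describe how far complementation restores them. A nonsignificant difference between the complement and the wild type does not establish equivalence, especially with few cages.

Conclude that all three strains persisted for sixteen weeks, and describe any difference in counts as a difference in shedding. Pellets do not reveal which region of the gut a strain occupies, but the investigator has not asked that, so no dissection is needed.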